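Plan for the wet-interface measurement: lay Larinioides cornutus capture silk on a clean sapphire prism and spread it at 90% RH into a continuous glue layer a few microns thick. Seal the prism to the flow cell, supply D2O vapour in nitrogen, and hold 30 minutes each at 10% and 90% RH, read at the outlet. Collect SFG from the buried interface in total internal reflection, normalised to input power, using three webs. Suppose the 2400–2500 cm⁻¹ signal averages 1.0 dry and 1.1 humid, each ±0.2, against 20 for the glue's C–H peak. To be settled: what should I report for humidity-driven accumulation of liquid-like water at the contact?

Let's start with the subtraction. Humid minus dry is 0.1, with an uncertainty of roughly 0.3 if the two errors are independent. That is about 0.5% of the C–H peak, and indistinguishable from zero.

Now we ask whether we could get that flat result simply because D2O never arrived. The outlet reading shows that humid gas passes through the cell, and the glue is hygroscopic and only a few microns thick. With a rough diffusion coefficient of 10⁻¹² to 10⁻¹³ m²/s, water crosses three microns in about ten seconds to a couple of minutes. Transport would have to be more than ten times slower than even the slow estimate to defeat our 30-minute hold, which is unlikely in a swelling glue. Continuous flow also supplies a large excess of deuterium to replace the film's original H2O and exchangeable protons.

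Next, could water arrive without our seeing it? The strong C–H peak shows that we have beam overlap and good signal from the contact. Sapphire transmits at 2400–2500 cm⁻¹, where hydrogen-bonded D2O responds, and we have normalised for input power. Swelling will alter the optical factors somewhat, but is unlikely to cancel a large new band. Liquid D2O on bare sapphire would give us a useful scale, though we don't need it to state that the signal didn't rise. The real limit is that SFG detects water with net orientation, so we cannot convert this reading into total water content.

So we report no detectable humidity-driven accumulation of liquid-like water at the glue/sapphire contact between 10% and 90% RH over 30 minutes. We give the change as 0.1 ± 0.3, against 20 for C–H, and say what the error bars represent. We shouldn't call it a 10% increase or claim that the contact is water-free. It is consistent with the glue taking water into its bulk while keeping a liquid-like layer from forming at the surface.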